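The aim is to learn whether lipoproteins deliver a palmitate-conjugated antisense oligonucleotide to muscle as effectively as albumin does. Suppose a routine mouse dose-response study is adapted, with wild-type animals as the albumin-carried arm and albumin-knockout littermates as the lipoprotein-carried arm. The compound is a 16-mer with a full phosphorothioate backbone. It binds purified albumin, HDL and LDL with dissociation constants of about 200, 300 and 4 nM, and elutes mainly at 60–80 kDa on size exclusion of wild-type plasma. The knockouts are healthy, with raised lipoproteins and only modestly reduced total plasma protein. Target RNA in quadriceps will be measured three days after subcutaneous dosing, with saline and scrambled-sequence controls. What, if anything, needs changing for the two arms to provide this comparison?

The comparison requires each genotype to put the oligonucleotide on its intended carrier. At low occupancy, each carrier's share scales with its concentration divided by its dissociation constant.

In wild-type plasma, albumin at roughly 500 µM gives a value of 2,500. HDL at around 10 µM gives about 30, and LDL at around 0.1 µM gives about 25. Albumin should therefore dominate despite LDL's tighter binding, consistent with the 60–80 kDa peak.

In the knockout, raised lipoproteins would take over if they were the only remaining binders. However, a full phosphorothioate backbone binds many plasma proteins independently of the palmitate. Albumin normally makes up about half of plasma protein, so a modest fall in the total implies that other proteins have increased. A pool of 200 µM with a dissociation constant of 2 µM would score 100, rivalling the lipoproteins. These figures are illustrative, but measurements on three purified carriers cannot exclude such competitors, and the wild-type peak could conceal those of albumin-like size. Plasma drug concentrations may also reach the micromolar range, potentially saturating the scarce LDL and changing the carrier with dose.

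The knockout is thus an albumin-free arm, but not demonstrably a lipoprotein-carried one. Equal knockdown could reflect delivery by another protein, which saline and scrambled controls would not reveal. Preloading lipoproteins would not settle this, because reversibly bound compound can redistribute after injection.

The necessary change is to establish the carrier before the dose-response study. Plasma from dosed mice of both genotypes should be fractionated by size exclusion at low and high doses, with the oligonucleotide located against lipoprotein markers and apparent lipoprotein binding confirmed by depletion. The study should proceed as a carrier comparison only at doses where most of the compound in knockouts is lipoprotein-bound. Otherwise, it tests only whether muscle delivery requires albumin.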